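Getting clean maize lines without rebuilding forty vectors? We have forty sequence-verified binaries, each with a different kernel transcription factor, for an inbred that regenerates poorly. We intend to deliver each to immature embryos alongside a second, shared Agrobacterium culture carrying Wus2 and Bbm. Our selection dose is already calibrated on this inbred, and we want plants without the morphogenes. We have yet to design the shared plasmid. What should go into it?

Best answer: People will warn you about escapes in an unusual inbred, but you've already calibrated selection, so I'd leave that alone.

Look instead at who makes the signal and who needs it. In your scheme they are separate cells. Output that comfortably triggers the cell producing it may fall below threshold in the tissue around it, so expression levels don't automatically carry over from designs in which one cell does both jobs.

For you, morphogene recipients must make enough WUS to push neighbouring cells, carrying only a kernel gene, into forming embryos. If you copy the familiar Axig1:Wus2 cassette from single-vector protocols, you risk good delivery and empty plates across all forty constructs. In sorghum, that weak cassette can yield nothing in this role. Low expression is the probable cause, and maize work also favours strong Wus2 expression, but your inbred needs its own check.

Build the shared plasmid with a strong promoter on Wus2. PLTP on both Wus2 and Bbm is a sensible starting design, whereas PLTP on Bbm alone appears not to suffice. Added enhancers seem to suppress regeneration of morphogene carriers in maize, so they are worth considering. Before committing the collection, try one reporter binary at nine parts to one part morphogene culture, with each culture alone as a control. Go on to the forty once PCR shows a workable number of reporter-positive plants with no morphogenes.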